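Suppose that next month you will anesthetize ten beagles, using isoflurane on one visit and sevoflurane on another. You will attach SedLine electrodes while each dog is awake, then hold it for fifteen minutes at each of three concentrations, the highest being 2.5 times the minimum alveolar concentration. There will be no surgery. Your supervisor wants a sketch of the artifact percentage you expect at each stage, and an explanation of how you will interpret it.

The usual approach is to equate artifact with movement and draw a falling line. Its flaw is that this monitor sometimes flags heavily suppressed EEG in a perfectly still dog. Perhaps noise takes over as the cortex goes quiet, although that is untested.

So make two predictions for every stage, one for movement and one for suppression. Awake, expect moderate artifact. With continuous anesthetic EEG, expect almost none. At peak suppression, leave room for either outcome. Sevoflurane can average around half the recording flagged, well above the awake level, whereas isoflurane and propofol can average below the awake level. We cannot explain that difference. Remember that a dog can be almost completely suppressed and show little artifact.

How will you know what yours are doing? Export the raw EEG, suppression ratio, muscle activity and artifact together, and run pilots to learn where heavy suppression starts and whether it gets flagged. Summarize each beagle at each stage before averaging, because dogs can differ by tens of percentage points. Then plot artifact against suppression and muscle activity within each dog, without ever converting one index into another.

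Now for the step that matters most: look at the trace before you judge depth or discard anything. Is it nearly flat, with quiet muscles and acceptable impedance? Suspect suppression, and check dose and blood pressure. Is muscle activity high? Suspect movement. Is impedance poor? Suspect an electrode.

An artifact cutoff alone could erase your deepest periods. If you exclude anything, report the loss at each stage and present the analysis both ways.

Finally, the evidence is limited, and it does not separate depth from elapsed time or hypotension. Test it yourselves. Leave the electrodes alone, lighten the anesthetic, and see whether artifact falls as continuous activity returns. Also calculate 100 × suppressed time / total time from the trace and compare it with the monitor's ratio.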